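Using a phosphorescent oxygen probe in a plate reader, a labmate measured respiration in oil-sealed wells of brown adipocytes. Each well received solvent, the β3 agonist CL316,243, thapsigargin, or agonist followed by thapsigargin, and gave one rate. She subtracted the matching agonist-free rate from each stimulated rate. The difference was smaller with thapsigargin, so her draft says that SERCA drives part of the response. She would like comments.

That conclusion does not yet follow. Thapsigargin alone can increase respiration, so her difference could shrink even with identical stimulated rates. Adding it last does not help, because the subtraction still treats the effects as additive.

She should compare the two stimulated groups directly, referring both to solvent-only wells. She should then repeat in a format that allows readings before inhibitor, after inhibitor and after agonist. Only a smaller rise from the pre-inhibitor rate to the peak, in healthy cells, would support her claim. If that rise is preserved, SERCA dependence remains unshown.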